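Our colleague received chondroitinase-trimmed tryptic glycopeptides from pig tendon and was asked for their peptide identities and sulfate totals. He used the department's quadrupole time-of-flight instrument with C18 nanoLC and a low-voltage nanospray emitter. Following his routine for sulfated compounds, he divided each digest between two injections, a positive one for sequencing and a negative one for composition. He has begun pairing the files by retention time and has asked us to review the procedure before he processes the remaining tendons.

The second injection is probably unnecessary. It assumes that positive precursors have already lost much of their sulfate, yet extensive loss occurs during collisional fragmentation, while gentle ionization appears to cause little. That distinction also applies ahead of a time-of-flight analyzer. Splitting the digest halves the material available for sequencing, and negative spectra add little peptide information. We recommend one positive run, as follows.

1. Use 0.2% formic acid, a spray near 1.8 kV, and mild transfer settings. Survey m/z 600–2000 at the highest practical resolution, with minimal collision energy.
2. Fragment charges 2+ to 7+ in a three-second cycle, recording from m/z 100. Tune two energies to give sugar and backbone ions, since Orbitrap settings of 30% and 40% do not transfer directly.
3. Search semitryptic peptides for serine additions of 993.2809 + 379.1115k + 79.9568s, treating the glycan as a neutral loss. Let k count disaccharides beyond the unsaturated hexasaccharide, and let sulfates, s, range from zero to k + 3. Aim for 5 ppm on precursors and 20 ppm on fragments, and extend series manually.
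4. Accept identifications showing at least three b/y ions, m/z 362.11, and either the bare peptide or a linker ladder.
5. Count from the precursor, because fragments undercount. With neutral monoisotopic mass M, cleared of adducts and other modifications, s = (M − peptide − 993.2809 − 379.1115k)/79.9568. Require an integer composition within 10 ppm.
6. Distinguish phosphoxylose, at peptide plus 212.0086 Da, from sulfated xylose, at plus 211.9991 Da. Flag cases that the mass accuracy cannot settle.

Limited source loss has been established on only one setup, without a direct polarity comparison, so he should check his existing positive file. Tendon decorin should show roughly one sulfate per GalNAc near the linker. Traces 79.9568 Da apart support real glycoforms if they separate, but may reflect fragmentation if they coincide exactly. If loss is substantial, he should soften the source and call the current counts minimums.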